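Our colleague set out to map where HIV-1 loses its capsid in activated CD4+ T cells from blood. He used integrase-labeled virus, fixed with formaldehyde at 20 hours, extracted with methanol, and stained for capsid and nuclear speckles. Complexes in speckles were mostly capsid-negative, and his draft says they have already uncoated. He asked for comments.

That conclusion is premature, as bound CPSF6 can conceal capsid. Methanol alone, like PF74 alone, is adequate for HeLa-derived cells, but these cells and SupT1 demand the combination. Every cell type, including macrophages, needs checking.

He should add 15 µM PF74 two hours before fixation, retain ten minutes of ice-cold methanol, and then establish the minimum working pulse. Whether PF74 eliminates nuclear spots is contested, so he needs DMSO counts for comparison. It can also relocate complexes, rupture capsids and expose DNA, so speckle mapping, integrity and DNA measurements belong in parallel drug-free samples.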